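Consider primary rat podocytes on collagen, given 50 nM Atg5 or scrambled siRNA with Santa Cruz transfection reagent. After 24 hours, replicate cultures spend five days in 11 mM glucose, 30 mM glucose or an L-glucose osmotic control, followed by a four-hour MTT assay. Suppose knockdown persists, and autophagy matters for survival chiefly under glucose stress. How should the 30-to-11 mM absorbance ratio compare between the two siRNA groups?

I need to start with what makes the purple colour. MTT absorbance reflects cellular reduction of the dye, largely through NAD(P)H, so it is roughly the number of living cells multiplied by their reducing activity. Each ratio tells me how much of that signal a group retains in high glucose.

Could the reagent or the RNA itself injure these primary cells? It could, but both groups receive the same reagent and RNA dose, and each is divided by its own 11 mM value. If transfection killed a fifth of the cells, that factor would cancel. Even sensitization to glucose would be shared with the scrambled group. To mislead me, the harm would have to be both sequence-specific and glucose-dependent, or so severe that the readings approached the blank. Neither is especially likely at 50 nM, and a second Atg5 sequence would address the first.

I also wonder whether metabolism could hide cell loss. High glucose can change reduction per cell, and impaired autophagy can leave extra mitochondria behind. Yet either effect alone cancels when I compare the ratios. Masking would require surviving knockdown cells to boost their activity specifically in high glucose, by enough to offset the deaths. With glucose already plentiful at 11 mM, and damaged mitochondria unlikely to boost reduction, I doubt that would dominate. If autophagy offered no protection, I would expect similar ratios in both groups, even if neither equalled one.

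I therefore expect the 30-to-11 mM ratio to be lower with Atg5 siRNA than with scrambled siRNA. The 11 mM readings should be fairly similar, with the gap opening at 30 mM. The L-glucose cultures should stay near their respective 11 mM values if the stress is metabolic rather than osmotic, and a nuclear count would confirm that the lost signal represents fewer cells.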